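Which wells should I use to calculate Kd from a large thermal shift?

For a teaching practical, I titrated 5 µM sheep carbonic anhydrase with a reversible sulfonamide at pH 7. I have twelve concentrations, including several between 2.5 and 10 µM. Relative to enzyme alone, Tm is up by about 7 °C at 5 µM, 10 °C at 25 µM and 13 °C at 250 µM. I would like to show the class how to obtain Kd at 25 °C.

Fit the entire series in the normal way.

High doses become misleading when a very tight binder drives Tm up at one equivalent and then leaves it flat, possibly because dissociation lags behind heating. In that case, a full fit understates affinity, and anchoring at the first saturated point is a tentative remedy. Your Tm gains another six degrees between one and fifty equivalents. That is the behavior equilibrium predicts, so discarding those wells would waste information.

First, determine the active enzyme concentration, Pt. At your lower doses, the protein takes up much of the ligand, so free and added concentrations differ. Your sampling already covers that region well.

Second, convert temperatures to kelvin and concentrations to molar units. Take T₀ from the enzyme-only wells. Fix the unfolding enthalpy ΔHu, the unfolding heat capacity change ΔCp and the binding enthalpy ΔHb at values appropriate to your buffer and pH.

Third, describe unfolding with:

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

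Ku(T) = exp(−ΔGu/RT)

Describe the temperature dependence of binding with:

Kd(T) = Kd(298.15) exp[(ΔHb/R)(1/T − 1/298.15)]

Fourth, choose a trial Kd(298.15) and solve the following numerically for Tm at each total ligand concentration, Lt:

Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

Adjust Kd(298.15) to minimize the squared differences between predicted and measured Tm across all twelve concentrations.

Finally, plot the curve over the data and inspect the residuals. If they show a trend, recheck the concentrations and fixed parameters. Have the students vary the enthalpies over plausible ranges too, since extrapolating from the melting region to 25 °C depends on them.

Report the result as the observed Kd at pH 7 and 25 °C, allowing roughly twofold assay uncertainty.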